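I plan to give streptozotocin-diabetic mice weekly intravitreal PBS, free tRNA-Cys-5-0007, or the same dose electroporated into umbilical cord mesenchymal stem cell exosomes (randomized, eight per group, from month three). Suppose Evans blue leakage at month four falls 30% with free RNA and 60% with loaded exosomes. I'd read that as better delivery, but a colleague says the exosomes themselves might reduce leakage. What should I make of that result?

Let's put the three groups on the board with PBS leakage set to 100. Free RNA gives 70 and loaded exosomes give 40. Between those last two groups we have changed how the RNA is presented, but we have also added the vesicles' own proteins, lipids and RNAs.

How active would the carrier need to be to explain the gap? If effects add, it needs to lower leakage by 30 points. If they multiply, it needs to take 70 down to 40, a reduction of about 43%. Mesenchymal stem cell exosomes have anti-inflammatory and barrier-protective activity, and inflammation helps drive diabetic retinal leakage. With weekly injections directly into the eye, an effect of that size is quite plausible, so we could see your result with no improvement in delivery.

We should also ask whether the RNA is really inside. Electroporation often loads small RNAs poorly and can create aggregates that look like encapsulated material. We could therefore be injecting largely external RNA alongside active vesicles, and Evans blue cannot tell us which.

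Your colleague is right. We can conclude that the loaded preparation reduces leakage more than free RNA, but we can't yet credit delivery. Let's add identically electroporated exosomes carrying scrambled RNA at the same particle dose, and electroporated empty exosomes mixed afterwards with free active RNA. We should also check loading by RNase protection with and without detergent, and measure retinal RNA levels and target suppression. If loaded exosomes beat the simple mixture and put more active RNA into the retina, we have evidence for better delivery.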